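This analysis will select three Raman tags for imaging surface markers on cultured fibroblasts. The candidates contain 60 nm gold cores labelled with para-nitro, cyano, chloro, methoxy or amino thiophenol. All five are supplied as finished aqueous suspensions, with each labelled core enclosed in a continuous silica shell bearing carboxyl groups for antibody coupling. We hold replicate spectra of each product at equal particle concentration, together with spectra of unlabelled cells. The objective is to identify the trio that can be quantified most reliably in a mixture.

Selection will be based on brightness and spectral separation. Reporter chemistry restricts the choice when thiophenols are added to unprotected citrate gold, where electron-donating substituents allow the stabilizing charge to fall and candidates should first be ranked by Hammett constant. Our reporters are already sealed beneath silica. The carboxylated outer surface governs dispersion, so all five products remain eligible, including methoxy and amino.

We will first subtract the baseline from each spectrum and average the replicates to obtain one reference per product. For each of the ten possible trios, we will calculate pairwise correlations between the references and compare their main bands with the cellular background. We will favour the trio with the least overlap, provided its weakest member is clearly detectable at the intended exposure.

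We will then prepare mixtures in known proportions and fit them by non-negative least squares, including a cell background component where appropriate. Mixtures lacking one tag will reveal false signal in that channel. The selected products will proceed to antibody coupling according to the supplier's instructions.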